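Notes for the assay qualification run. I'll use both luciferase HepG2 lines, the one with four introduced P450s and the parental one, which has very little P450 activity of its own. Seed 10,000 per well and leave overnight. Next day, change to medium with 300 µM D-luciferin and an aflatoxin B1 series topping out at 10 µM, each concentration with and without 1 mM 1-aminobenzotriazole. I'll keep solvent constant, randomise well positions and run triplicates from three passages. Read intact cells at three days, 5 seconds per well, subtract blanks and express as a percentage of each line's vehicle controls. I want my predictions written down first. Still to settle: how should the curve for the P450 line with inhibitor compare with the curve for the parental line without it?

Let's follow the aflatoxin from the medium to the light. It enters both lines, but needs P450 oxidation to become the epoxide that damages DNA and protein. Assuming our introduced set includes an activator such as CYP3A4 or CYP1A2, that line makes plenty, while the parental line makes little. The epoxide is short-lived, so it acts mostly where it forms. Aminobenzotriazole inactivates the enzymes, leaving the aflatoxin largely as the much less toxic parent.

Could some activation escape? We add both compounds together, and inactivation takes time. But at 1 mM we expect it to take minutes to tens of minutes, against a three-day exposure, with excess inhibitor left for newly made enzyme. Some isoforms, notably CYP2C9, are blocked less completely, but the main aflatoxin activators are susceptible. Any leak should be small and most visible at the top dose.

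Next, surviving cells turn luciferin and ATP into light. Could the inhibitor itself reduce that? It is generally tolerated by liver cells at 1 mM, and it would need a sizeable effect to obscure the rescue. Our parental wells with and without inhibitor reveal this, especially at aflatoxin doses too low to matter. A uniform offset can be removed using inhibitor-only wells.

So we write down that the inhibited P450 curve should approximately overlay the untreated-with-inhibitor parental curve. Both should stay near 100% over most of the range, perhaps dipping towards 10 µM, and probably without reaching an IC50. The uninhibited P450 line should fall clearly below both.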